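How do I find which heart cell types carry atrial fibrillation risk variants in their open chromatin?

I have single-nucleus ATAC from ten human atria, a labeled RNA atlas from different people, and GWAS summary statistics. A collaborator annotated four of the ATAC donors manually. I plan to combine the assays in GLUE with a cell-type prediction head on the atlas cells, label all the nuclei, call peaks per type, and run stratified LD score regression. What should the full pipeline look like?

Your atlas and your ATAC data contain different cells, so every transferred label depends on how well the two assays line up. Separating atlas types more cleanly does not ensure that. An RNA prediction head usually brings no benefit, and GLUE tends to become less accurate with one, including for types both datasets contain. If fibroblasts end up in your cardiomyocyte pool, their peaks can follow, and the enrichment may be diluted or credited to the wrong type. I would leave the head off and work in this order.

1. Run unsupervised GLUE on gene and peak counts, without binarizing, using a peak–gene guidance graph. Good atrial multiome data would make paired mode or Bridge worth considering, but shallow data may offer no edge.
2. Freeze the embedding and label each nucleus by a vote of its 30 closest atlas cells.
3. Compare the calls with your collaborator's independent annotations. For K shared types, balanced accuracy = (1/K) × Σ (correct calls for a type / nuclei annotated as that type).
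4. If you still want the head, add λ times its RNA cross-entropy to the GLUE objective. Match the seeds and voting rule to λ = 0 runs. Tune on two annotated donors and judge on the remaining two. Accept only an improvement larger than the scatter across seeds. I expect zero to win, but the margin in atrium is something you must measure, and other supervision schemes may behave differently.
5. Investigate weak types before proceeding. Check their correlation between expression and gene activity across 2,000 variable genes. On annotated donors, see whether dropping assay-specific types, and then equalizing proportions, restores recall. Those reruns are only diagnostics.
6. Pool fragments by type, call peaks, and run the regression with baseline annotations and the union of all peaks as covariates.

Report each type's recall beside its enrichment, so readers can tell which conclusions rest on shaky labels.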